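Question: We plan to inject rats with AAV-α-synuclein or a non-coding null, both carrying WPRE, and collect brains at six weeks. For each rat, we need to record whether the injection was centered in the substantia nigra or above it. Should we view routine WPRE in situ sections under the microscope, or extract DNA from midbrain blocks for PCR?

Best answer: An RNA signal depends on cellular handling, so groups can differ in brightness without differing in input. Receptor assays have a comparable problem when a competing drug unexpectedly raises tracer signal, possibly by bringing receptors to the surface. Your null will likely show weak puncta beside the coding vector's filled cells, probably from nuclear retention or decay.

That misleads only if you read brightness as amount. You are asking about position, and a faint patch centered in the nigra gives the same answer as a dark one. Grinding up the block would destroy that information.

Use the routine sections. Match them to an atlas, locate the labeled cells, and record each injection as on target or too dorsal.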